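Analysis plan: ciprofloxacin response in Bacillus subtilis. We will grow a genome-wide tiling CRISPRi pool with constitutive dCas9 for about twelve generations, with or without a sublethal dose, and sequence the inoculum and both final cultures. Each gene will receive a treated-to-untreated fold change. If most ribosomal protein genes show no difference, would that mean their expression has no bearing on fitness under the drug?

That reading requires adequate counts, because guides lost from both cultures can also yield no apparent difference. In Staphylococcus aureus RN4220 with constitutive dCas9, many coding-strand ribosomal guides disappear this way, while milder template-strand guides persist and often confer a relative advantage under several bactericidal antibiotics. For B. subtilis, we will treat this as a risk to check.

1. We will tabulate all three samples by targeted strand.
2. Coding-strand guides will supply the score wherever their counts hold up.
3. Where they fall below 10 reads in both final cultures, we will report a separate template-strand score, marked as partial loss of function.
4. Intergenic guides will define the null, since template-strand guides may carry phenotypes.

We will test for shifts in either direction. A flat template-strand score will be recorded as unresolved, as repression may be insufficient. Enrichment could reflect protection or fewer doublings in the treated pool. Before calling it protection, we will rebuild two guide strains and count their colonies beside a non-targeting control, with and without ciprofloxacin.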